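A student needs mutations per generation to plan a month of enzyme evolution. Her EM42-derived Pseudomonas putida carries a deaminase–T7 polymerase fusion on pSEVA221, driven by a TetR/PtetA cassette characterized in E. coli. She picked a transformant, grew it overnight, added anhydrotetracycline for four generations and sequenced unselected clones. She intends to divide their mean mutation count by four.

Mutations accumulate whenever the fusion is present, so the mean count is m = r₀g₀ + r₁g₁, with rates r and generations g before and after induction. Dividing by four assumes r₀ = 0. In this host, expect the cassette to be almost fully on already. Then r₀ ≈ r₁, giving r ≈ m/(g₀ + g₁). Count every generation since transformation, including colony growth.

Evidence is limited and Tet results vary between labs, so test GFP in her exact cassette and backbone. Bright cells with (induced − empty vector)/(uninduced − empty vector) near one support the larger denominator.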